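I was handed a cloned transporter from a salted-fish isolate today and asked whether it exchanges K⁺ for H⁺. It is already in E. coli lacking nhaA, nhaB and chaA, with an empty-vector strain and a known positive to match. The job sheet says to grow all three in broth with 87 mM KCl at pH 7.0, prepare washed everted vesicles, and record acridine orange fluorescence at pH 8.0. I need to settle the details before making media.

Does the KCl in that broth matter? It would if my answer came from alkaline growth. Extra potassium lets the empty-vector strain grow at pH 8.0, and pushing to 8.5 can suppress true positives, so I would drop the KCl, hold pH 8.0 and read at 24 hours.

Here, though, I am measuring fluorescence in washed vesicles. The cultures only supply membranes, I want all three to grow well, and the broth is gone before the assay. I will follow the sheet as written.

I will harvest the strains at similar density, wash them, make vesicles and use equal amounts of membrane protein in buffer without added potassium or sodium. After adding acridine orange, I will energise the vesicles with Tris-lactate and wait for a steady quench. Then I will add sodium-free KCl, so that sodium exchange cannot mislead me, and record the fraction of quenched fluorescence that returns.

Provided the known positive responds, repeatable recovery clearly above the empty-vector background will support K⁺/H⁺ antiport. The ordinary broth can go in the autoclave today.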